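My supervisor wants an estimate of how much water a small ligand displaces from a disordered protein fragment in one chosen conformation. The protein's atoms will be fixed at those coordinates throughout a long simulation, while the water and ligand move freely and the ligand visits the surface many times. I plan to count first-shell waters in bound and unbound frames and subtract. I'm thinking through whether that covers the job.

Unbound frames are a poor reference when the chain's own shape is being sampled: in a disordered androgen receptor fragment, they are more expanded than a separate ligand-free run. Whether binding timescales or slow chain sampling is responsible, the protein has to be able to change shape. Mine has identical coordinates in every frame, so its size and helicity cannot differ between groups. I'll use the single simulation, split its frames by ligand contact, and report the unbound mean water count minus the bound mean, with the usual blocking error.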